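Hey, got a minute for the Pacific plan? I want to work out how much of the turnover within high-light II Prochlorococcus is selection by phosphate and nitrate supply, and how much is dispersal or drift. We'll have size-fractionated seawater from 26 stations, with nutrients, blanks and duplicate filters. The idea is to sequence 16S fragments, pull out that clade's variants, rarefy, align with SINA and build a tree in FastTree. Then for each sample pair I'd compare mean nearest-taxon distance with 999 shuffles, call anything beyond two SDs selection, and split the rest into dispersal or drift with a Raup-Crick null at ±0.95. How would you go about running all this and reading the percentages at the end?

I'm starting with what the shuffles assume: closer relatives must have more similar niches for selection to register as unusual phylogenetic turnover. In Prochlorococcus, that broadly holds for light and temperature across major ecotypes. Within high-light II, however, phosphate acquisition genes are frequently gained and lost in genomic islands, and nitrate assimilation is patchily distributed. Cells with identical 16S can have quite different nutrient capabilities. Strong nutrient selection could therefore replace one population with another without changing your variants at all, which undermines the central measurement.

Then I consider what the processing does to this clade. Its 16S fragments differ by only a few bases, so residual PCR errors can rival real differences. SINA can't add information, and FastTree will return many near-zero, poorly supported branches. Rarefying can drop rare variants and change which neighbour is nearest. Filtration worries me much less, because these cells should mostly reach the smallest fraction.

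Put together, I'd expect many pairs to fall within two SDs even under strong nutrient selection. Raup-Crick would then label them dispersal limitation above +0.95, homogenising dispersal below −0.95, and drift in between. It can't recover selection missed at the first step, so you would probably get a misleadingly large dispersal and drift share. Even the pairs called selection wouldn't implicate nutrients specifically.

I wouldn't use those percentages to answer your question. I'd shotgun-sequence the small fraction and measure genes such as pstS, phoA, phoX, narB and nirA, assigned to high-light II and normalised to its single-copy core genes. Then I'd relate their frequencies to phosphate and nitrate, accounting for temperature and distance or current connectivity, and remembering that concentration is an imperfect proxy for supply. I'd keep 16S for describing ecotype composition and report the remaining turnover as unexplained, without assigning it to drift.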